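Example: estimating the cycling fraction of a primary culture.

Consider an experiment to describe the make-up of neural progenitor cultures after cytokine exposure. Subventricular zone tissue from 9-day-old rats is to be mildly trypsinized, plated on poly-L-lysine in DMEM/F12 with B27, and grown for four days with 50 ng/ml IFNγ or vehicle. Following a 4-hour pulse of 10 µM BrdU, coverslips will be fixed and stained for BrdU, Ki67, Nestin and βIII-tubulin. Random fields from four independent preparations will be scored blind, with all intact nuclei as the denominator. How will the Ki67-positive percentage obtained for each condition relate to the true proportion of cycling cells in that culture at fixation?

Let's start with what we are counting. Ki67 is present through S, G2, mitosis and much of G1, and is low or absent in quiescent and differentiated cells. Dividing by all intact nuclei gives us a fraction of the whole culture, which is the quantity we want.

Could IFNγ leave cells arrested but still Ki67-positive? Recently stopped cells do retain some protein, while cells in a long G1 can fall below detection. To mislead us badly, either group would have to be a large share of the culture. Ki67 decays over hours to roughly a day after cycle exit, so four days should allow most cells that withdrew to become negative. BrdU gives us a cross-check: many Ki67-positive cells with almost no incorporation would suggest stalling, but we have no particular reason to expect that.

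Could the staining lose positives? Acid denaturation for BrdU can weaken other epitopes and nuclear stains, but this is a routine combination, manageable by staining and post-fixing Ki67 first. Nearly all BrdU-positive nuclei should also show Ki67, so a substantial loss would be visible.

We should therefore expect the Ki67-positive percentage to approximate the true cycling fraction in each condition, with small errors around cycle entry and exit. The BrdU percentage should be lower, since it captures only cells in S phase during the four-hour pulse. Any difference between conditions describes the cultures at fixation, whether it arose through cycle exit, differentiation or selective survival.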